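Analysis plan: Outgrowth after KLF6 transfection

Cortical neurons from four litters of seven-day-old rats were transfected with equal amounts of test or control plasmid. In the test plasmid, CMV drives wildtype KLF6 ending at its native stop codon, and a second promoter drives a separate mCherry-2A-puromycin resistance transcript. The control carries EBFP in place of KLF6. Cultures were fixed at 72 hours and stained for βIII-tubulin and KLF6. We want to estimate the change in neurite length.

**Construct assessment.** KLF6 can lose much of its effect on neurites when its reading frame continues into 2A-mCherry. A weak result from that design would require a repeat with the untagged gene. Here, KLF6 ends at its own stop codon, and the 2A joins two markers on another transcript. KLF6 is therefore already untagged, and the standard comparison can proceed with the existing cultures.

**Measurement.** An analyst blinded to condition will select mCherry-positive neurons using one threshold and trace βIII-tubulin in at least 200 per condition. The KLF6 channel will provide the routine confirmation that red test neurons overexpress the protein.

**Comparison.** Lengths will be averaged within each culture. Test and control means will be compared in a paired analysis, with litter as the unit of replication. We will report the difference, its 95% confidence interval, and length as a percentage of control.

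**Interpretation.** The estimate will be read as the effect of KLF6 overexpression under these conditions. A small or null result will be reported with its uncertainty and will not trigger recloning.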